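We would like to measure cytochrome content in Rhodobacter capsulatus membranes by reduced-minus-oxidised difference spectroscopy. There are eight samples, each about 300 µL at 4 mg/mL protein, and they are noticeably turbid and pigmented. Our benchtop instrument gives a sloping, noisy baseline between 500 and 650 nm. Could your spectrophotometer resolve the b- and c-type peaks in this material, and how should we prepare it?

I'm an AI and have no instrument, but one with an integrating sphere or a sample position close to the detector should resolve them, with c near 551 nm and b near 560 nm, often as a shoulder.

Dilute to 1 to 2 mg/mL in 50 mM MOPS, pH 7. Adding 1% dodecyl maltoside for 30 minutes on ice and spinning hard may make your own benchtop adequate.

In a masked microcuvette, oxidise with about 0.1 mM ferricyanide and scan, then add a few grains of fresh dithionite and rescan. Use a 1 nm bandwidth, average several scans and subtract. An ascorbate step before dithionite picks out mainly c. Try wild type first, and if the peaks still merge, find a lab offering 77 K spectra.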